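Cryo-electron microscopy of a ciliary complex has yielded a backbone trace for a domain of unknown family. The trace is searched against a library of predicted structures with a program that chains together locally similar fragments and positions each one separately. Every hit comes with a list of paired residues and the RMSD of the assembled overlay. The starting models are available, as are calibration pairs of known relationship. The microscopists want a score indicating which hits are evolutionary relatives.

Keep each hit's residue pairs, but refit them all at once using the starting coordinates. The reason follows from what the search minimizes.

For N paired Cα positions aᵢ and bᵢ, divided into fragments k, the overlay error is

E_bent = Σₖ min Σᵢ∈ₖ ‖aᵢ − Rₖbᵢ − tₖ‖²,

where each fragment gets its own rotation Rₖ and translation tₖ. Requiring a shared transformation gives

E_rigid = min Σᵢ ‖aᵢ − Rbᵢ − t‖².

The second is a constrained version of the first, so E_rigid = E_bent + D, with D ≥ 0. The term D measures disagreement in how the fragments are arranged. Because proteins reuse short shapes, E_bent can be small regardless of ancestry, while D tends to be large for unrelated pairs. Reporting E_bent throws that evidence away, even when only a few costly bends are allowed.

Therefore obtain E_rigid by a Kabsch fit with no pairs pruned, and rank hits by √(E_rigid/N) − mN, lowest first, learning m and the cutoff from the calibration pairs. True hinge motion also raises D, so examine such hits individually. Unrelated proteins sharing a fold may still pass.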